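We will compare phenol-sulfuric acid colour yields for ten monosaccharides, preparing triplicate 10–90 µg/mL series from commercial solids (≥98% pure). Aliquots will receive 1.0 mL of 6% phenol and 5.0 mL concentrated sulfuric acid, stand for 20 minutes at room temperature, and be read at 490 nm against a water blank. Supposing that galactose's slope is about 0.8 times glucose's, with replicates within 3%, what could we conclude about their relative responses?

Weighing delivers any water in the solid along with the sugar, so moisture could lower an apparent slope. To explain this result, however, the galactose would need to contain about 20% less sugar per gram than the glucose. Crystalline galactose is normally anhydrous and not strongly hygroscopic, and moisture and impurities at this grade should shift the ratio by roughly 0.02 at most. Glucose monohydrate contains about 9% water, but overlooking it would narrow the observed gap, with the corrected ratio being about 0.73. The label settles which form was used.

The sulfuric acid supplies heat as well as dehydrating the sugar, so addition speed, mixing and tube shape affect colour. These conditions are shared by both sugars, and agreement within 3% suggests that handling variation is far below the 20% difference. The acid also sulfonates some phenol, and the phenol level influences each sugar's yield, but these effects are part of the response being measured. The water and glass do little to neutral hexoses, while reagent colour is removed by the blank. Both sugars have the same molar mass and give products absorbing near 490 nm, so neither the units nor the wavelength unfairly favours one.

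Galactose can therefore be concluded to give about 80% of glucose's colour yield under these conditions, per unit mass or per mole. This is a real difference in assay response. A glucose calibration would underestimate pure galactose by about 20%, calling for a galactose standard or a correction factor of about 1.25.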